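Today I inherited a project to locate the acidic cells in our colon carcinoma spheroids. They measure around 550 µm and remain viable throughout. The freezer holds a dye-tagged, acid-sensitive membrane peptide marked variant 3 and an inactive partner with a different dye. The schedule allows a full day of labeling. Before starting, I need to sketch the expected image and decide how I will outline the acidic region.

The image will record peptide that has accumulated and survived washing. Some adsorbs near the surface, while in acidic tissue this peptide, pHLIP, inserts and apparently stays. Over a day, that retention outweighs poor penetration, so a sketch that fades inward would be backward.

I will draw a moderate rim, a trough around 50-100 µm deep, and a far brighter core.

I need parallel intact spheroids in 2 µM variant 3 or inactive K-pHLIP for 24 hours. After washing and fixing in 4% paraformaldehyde, I will cut 5 µm equatorial cryosections and plot background-subtracted intensity in 20 µm bins. To allow for the different dyes, I will calculate S(d) = P(d) − K(d) × P(rim)/K(rim), with P the probe, K the control, and d the depth. My outline goes where only the probe rises past the trough.

The pattern rests on one colorectal line, so my own profiles must set the boundary. If the core is dim, I will vary labeling time and spheroid size.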